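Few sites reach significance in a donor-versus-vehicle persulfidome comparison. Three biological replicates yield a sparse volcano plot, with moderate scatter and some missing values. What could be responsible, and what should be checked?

Low statistical power is the likeliest cause. With three replicates, moderate scatter and thousands of tests, real changes of 1.5-fold will often miss significance. Start with a histogram of raw p-values: a peak near zero suggests real but underpowered effects, while a flat one suggests a weak response or overwhelming noise.

Then check these in order:

1. The analysis may be wasting power. Use limma on log2 intensities, include preparation day if samples were paired, and inspect a PCA plot for batches or outliers.
2. Missing values may hide the best responders. Test sites with at least two values per group without imputation, and list those seen only with donor separately.
3. Normalization may have erased a global increase. Median centering assumes most sites are unchanged, so compare raw totals and normalize to input or a spike-in added before enrichment.
4. The treatment may have done little. Sulfide escapes quickly and doesn't react directly with reduced thiols, so a brief NaHS or Na₂S pulse can leave almost no sites measurably increased. This varies between labs and cell types, so run a gel-based dose and time course in your cells with a polysulfide positive control. If only polysulfide responds, change the donor or exposure before adding replicates.
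5. Background may be compressing the ratios. A sample reduced with DTT before labeling should lose most of its signal.

If the controls work and the donor gives a response, repeat with five or six replicates, using DIA or TMT to reduce missing values. If a repeat isn't possible, rank sites by effect size and consistency, then test the best by targeted MS, since a few scattered hits may be noise.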